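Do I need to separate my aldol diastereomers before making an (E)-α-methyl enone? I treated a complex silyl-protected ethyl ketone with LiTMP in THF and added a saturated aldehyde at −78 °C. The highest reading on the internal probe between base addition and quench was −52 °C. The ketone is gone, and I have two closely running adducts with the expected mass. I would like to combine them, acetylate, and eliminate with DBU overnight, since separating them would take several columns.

Yes, you can combine them without separating. This sequence can give substantial Z alkene, around a quarter of the product, when a complex ketone's enolate warms above −30 °C before the aldehyde goes in. Your solution never exceeded −52 °C, so that concern does not apply, and you can expect high E selectivity from the pooled adducts. Acetylate with acetic anhydride and DMAP, purify, and stir with DBU (35 equivalents) in THF overnight at room temperature. Then read the ratio from the crude β-vinyl NMR signals as you normally would.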